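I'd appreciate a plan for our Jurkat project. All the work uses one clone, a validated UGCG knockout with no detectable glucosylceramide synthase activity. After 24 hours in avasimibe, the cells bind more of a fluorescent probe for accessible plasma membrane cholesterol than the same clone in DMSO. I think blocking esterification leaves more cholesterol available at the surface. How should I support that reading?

Avasimibe can mislead when cells have working glucosylceramide synthase, because the drug can suppress that enzyme and shift ceramide and glycosphingolipids while it blocks SOAT. Your clone lacks the synthase in both arms. There is no activity left to suppress, so that route cannot explain the difference, and an eliglustat arm would add nothing.

Go ahead with the ordinary workup.

1. Treat independent cultures with a short avasimibe dilution series, keeping DMSO, serum and cell density constant.
2. Check viability at each dose and analyse probe binding only in intact cells, since damaged cells expose internal membranes.
3. Measure cholesteryl esters and free cholesterol in sister wells to confirm that esterification was blocked.
4. Subtract background fluorescence and divide each treated signal by its same-day DMSO signal.

If binding rises as esters fall at non-toxic doses, your reading is reasonable. Report that the results support SOAT inhibition increasing accessible cholesterol in this clone. As with any inhibitor experiment, deleting the intended target would strengthen the claim.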